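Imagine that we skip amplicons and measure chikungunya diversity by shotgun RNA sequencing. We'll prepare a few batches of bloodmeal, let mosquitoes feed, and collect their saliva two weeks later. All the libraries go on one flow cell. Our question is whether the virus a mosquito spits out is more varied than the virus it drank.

You'll want to subtract input from output, but an overstated input would hide a gain. When chikungunya in sheep blood is sequenced as amplicons, a batch can give excess rare G>U calls, boosting variant counts and nucleotide diversity even without acoustic shearing. Does shotgun sequencing escape that? We have to look. Match the read depths, then plot frequencies of all twelve substitution types for every meal and saliva sample. A meal with a G>U spike is suspect. If G>U stays uniformly low, we keep our baseline and subtract.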